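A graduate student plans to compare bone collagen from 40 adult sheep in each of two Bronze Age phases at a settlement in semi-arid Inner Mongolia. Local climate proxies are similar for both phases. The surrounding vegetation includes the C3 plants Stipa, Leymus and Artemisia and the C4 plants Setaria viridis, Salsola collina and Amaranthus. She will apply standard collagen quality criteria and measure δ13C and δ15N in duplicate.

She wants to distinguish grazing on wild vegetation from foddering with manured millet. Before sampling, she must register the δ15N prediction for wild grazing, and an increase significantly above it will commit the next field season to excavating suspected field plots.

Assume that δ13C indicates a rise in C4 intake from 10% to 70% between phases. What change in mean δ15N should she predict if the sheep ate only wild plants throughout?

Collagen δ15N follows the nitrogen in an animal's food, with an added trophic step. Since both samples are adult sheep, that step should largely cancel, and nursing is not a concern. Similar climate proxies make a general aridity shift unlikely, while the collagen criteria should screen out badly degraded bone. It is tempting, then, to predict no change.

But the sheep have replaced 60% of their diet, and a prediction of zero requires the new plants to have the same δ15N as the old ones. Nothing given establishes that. How might the two sets of plants differ without any manure? Stipa and Leymus are perennial steppe grasses, while Setaria viridis, Salsola collina and Amaranthus are fast growing annuals. They can differ in nitrogen uptake and metabolism even when growing side by side. Amaranthus and Salsola also use nitrate freely and rely little on mycorrhizal fungi, traits that often accompany higher δ15N. There is thus a real risk that wild forage alone raises both isotopes, mimicking manured millet. Comparisons elsewhere are mixed, so the direction needs local confirmation.

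I would have her sample all six plants from shared, unmanured sites before registration and calculate the C4 minus C3 difference, weighted by likely contribution to dietary protein. The sheep should change by roughly 0.70 minus 0.10 times that difference, so each 1‰ separating the plants adds about 0.6‰ to collagen. She should register that value with its uncertainty, expecting a modest rise. An increase within that range would be explained by wild grazing, and only a clear excess would justify committing the field season.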